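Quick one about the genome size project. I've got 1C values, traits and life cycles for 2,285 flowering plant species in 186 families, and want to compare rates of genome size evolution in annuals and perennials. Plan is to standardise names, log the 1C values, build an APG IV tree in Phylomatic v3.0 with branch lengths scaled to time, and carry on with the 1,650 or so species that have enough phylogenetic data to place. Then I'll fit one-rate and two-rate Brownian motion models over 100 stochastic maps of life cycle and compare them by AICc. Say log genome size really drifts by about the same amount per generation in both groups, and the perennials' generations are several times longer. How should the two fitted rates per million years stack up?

Think of what a lineage experiences over a million years. An annual passes through seed, flowering and meiosis again and again, while a perennial completes several times fewer cycles. If each cycle adds the same variance in log genome size, the Brownian rate per million years is that variance multiplied by the number of generations.

The waits could complicate this. Annual seeds can sit dormant in the soil, and perennial meristems keep dividing between flowerings. But your premise already fixes the change per generation and the ratio of generation times, so neither alters the expectation, provided generation time includes dormancy.

A lineage also may not have spent its history in the state you record today. Annuals often arose recently from perennials, and stochastic maps will assign some branch time to the wrong state, which tends to pull the rates together. Erasing a severalfold difference would require the maps to be nearly uninformative, which is unlikely with 1,650 tips.

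Finally, Phylomatic's unresolved genera and interpolated ages can misstate how long relatives have been apart. Overlong tip branches lower the fitted rates, perhaps more in young annual radiations. That could blur the ratio, but reversing it would take a severalfold dating bias specific to one life cycle.

Expect the annuals' fitted rate to be several times the perennials', with AICc favouring two rates. Generations five times longer would give roughly a fivefold difference in σ², probably somewhat less after mapping error. That would reflect generation turnover, and would not show that annuals change more per generation.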